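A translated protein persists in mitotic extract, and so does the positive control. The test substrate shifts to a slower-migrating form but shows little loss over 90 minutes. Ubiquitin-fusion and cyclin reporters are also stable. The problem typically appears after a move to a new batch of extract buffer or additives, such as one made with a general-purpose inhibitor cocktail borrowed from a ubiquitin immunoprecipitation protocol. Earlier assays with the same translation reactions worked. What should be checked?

Check the cocktail's ingredients first. Ubiquitin immunoprecipitation mixes are designed to preserve conjugates, and often contain something that stops degradation:

- N-ethylmaleimide or iodoacetamide inactivates E1 and E2 enzymes along with deubiquitinases. PR-619 can also interfere.
- MG132, bortezomib or epoxomicin blocks the proteasome directly.
- EDTA removes the magnesium needed for ubiquitin activation and proteasome function.

Stable ubiquitin-fusion and cyclin reporters indicate a block in the shared machinery. The shift, if it is phosphorylation, suggests that ATP and magnesium are still available, making the first two likelier.

Run one reporter in an extract that previously worked, adding old buffer, new buffer without cocktail, or new buffer with cocktail, and sample at 0, 30 and 90 minutes. Look above the band too, because accumulating conjugates suggest proteasome inhibition, whereas their absence suggests blocked ubiquitylation.

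Remake any extract prepared with the offending cocktail, since DTT will not reverse alkylation. Use only leupeptin, pepstatin and chymostatin at about 10 µg/mL each.

If the cocktail proves innocent, remake the buffer, checking pH and salt, and use fresh energy mix with about 0.5 mg/mL wild-type ubiquitin. Confirm that methylated or lysine-free ubiquitin has not been substituted. Return to the test substrate once the reporters degrade again.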